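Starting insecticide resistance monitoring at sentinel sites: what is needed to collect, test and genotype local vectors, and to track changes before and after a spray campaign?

Build the programme around WHO tube tests at fixed sites, including comparable unsprayed ones. Sample before spraying, one to three months afterwards, and annually in the same season.

Assuming Anopheles, collect larvae from many habitats to avoid testing siblings. You need dippers, trays, cages, aspirators, a GPS and a rearing room at about 27°C and 75% humidity. If larvae are scarce, rear offspring from wild bloodfed females.

Test females aged three to five days that have never had blood, using four replicates of 25 per insecticide plus 50 controls. Usually you expose for one hour and score at 24 hours. Mortality of at least 98% indicates susceptibility, 90 to 97% needs repeating, and below 90% confirms resistance. Apply Abbott's correction for control mortality of 5 to 20%, and repeat above that. Clothianidin and chlorfenapyr need their own bottle protocols. Follow up pyrethroid resistance with intensity and PBO assays.

Store dead and surviving mosquitoes individually over silica, labelled by outcome. Identify species by PCR, then genotype about 50 to 100 per site and round for locally relevant markers, such as kdr and Ace-1. A partner laboratory can handle this.

Compare mortality and allele frequencies by species, with confidence intervals, because spraying can shift species composition. Order papers early and verify them against a susceptible colony.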